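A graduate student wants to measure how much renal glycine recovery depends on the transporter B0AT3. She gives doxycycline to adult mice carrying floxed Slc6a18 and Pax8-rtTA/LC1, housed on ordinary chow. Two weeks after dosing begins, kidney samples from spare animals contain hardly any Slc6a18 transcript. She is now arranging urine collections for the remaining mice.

The usual approach is to collect once mRNA falls, but tubular protein can persist for weeks longer.

1. When should she collect? She should try week five, after a doxycycline booster on days 28–30. Evidence for this timing is limited, so pilot blots should confirm it.

2. What shows that the mice are ready? Cortical membranes, blotted separately from medulla, should retain only about a tenth of the normalized control signal.

3. What should they eat? She should compare isocaloric 18% and 40% casein from day 28, because spare capacity can conceal defects on chow.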